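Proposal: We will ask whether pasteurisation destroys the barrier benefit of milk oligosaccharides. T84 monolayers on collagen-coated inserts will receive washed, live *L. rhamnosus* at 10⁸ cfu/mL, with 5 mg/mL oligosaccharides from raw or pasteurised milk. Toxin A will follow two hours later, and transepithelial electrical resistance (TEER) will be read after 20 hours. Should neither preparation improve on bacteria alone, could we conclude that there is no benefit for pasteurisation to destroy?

Review: One ingredient in this design is alive, and has most of a day to multiply. A supplement that helps a small population grow may make little difference to a large one, which approaches its ceiling unaided. Treated and control groups then finish much alike.

Here the bacteria start close to their final density, leaving the oligosaccharides little advantage to confer. That may be only part of the explanation, since growth does not guarantee protection, but this combination is known to lose its effect above 10⁷ cfu/mL. Both preparations would probably look inactive, and real damage from pasteurisation would go unseen. The proposed conclusion would not follow.

The applicants should start near 10⁵ cfu/mL and test tenfold steps from 10³ to 10⁸, with and without the raw-milk preparation, all under toxin challenge. They should include oligosaccharides alone, and select the inoculum at which combined protection most exceeds the sum of the separate effects. Neither acidity nor toxin-free TEER can make this choice, because protective cultures reach about pH 5 and overdosed monolayers look healthy until challenged. Once an independent run confirms the peak, the two preparations can be compared at that inoculum.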